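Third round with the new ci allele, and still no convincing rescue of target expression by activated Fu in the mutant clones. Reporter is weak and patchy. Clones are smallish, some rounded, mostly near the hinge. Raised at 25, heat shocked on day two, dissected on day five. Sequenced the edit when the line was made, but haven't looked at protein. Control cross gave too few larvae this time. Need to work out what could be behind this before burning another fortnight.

My best bet is that I'm scoring poor clones, since small hinge clones are a bad place to read the reporter. Without the wild-type control I can't blame the allele yet, and I can check most of this within a few days.

1. The clones may be lost from the pouch or too small to score. Rounding suggests they are sorting from their neighbours. I'll look through the existing stacks for extruded clones and score only anterior pouch clones away from the border. If there are too few, I'll try heat shocks at 48 and 72 hours after laying, an hour at 37°C, since later clones are smaller but more numerous and less often lost.

2. Activated Fu may be weak or missing. If these are MARCM clones, lingering Gal80 could make small ones patchy, and GFP doesn't prove the Fu transgene is still in the stock. I'll cross that stock to a wing driver and look for ectopic anterior reporter. If it works, moving larvae to 29°C after heat shock should boost expression.

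3. The allele may make little protein. I'll stain discs carrying it as their only Ci with 2A1, provided the epitope is intact, alongside wild type. If staining is low, I'll run a western and resequence the current stock, including nearby splice junctions, then try an independent line.

4. The allele may really not respond to Fu. Normal protein with a weak border stripe would support that, while a normal stripe would point back to the clones or transgene. If the clones lack Cos2 and the edit removes Fu phosphorylation sites, I'll also try smo clones with Cos2 intact, since without it Fu can fail to stimulate such alleles or even inhibit them.

The Ci stain comes first, and meanwhile I'll expand the control stocks. For round four I'll use about twenty virgins per cross, flip daily and run both alleles with and without Fu. If wild type fails too, it's the assay. If only the new allele fails in good pouch clones with normal protein, that's a result for that background. If pouch clones stay scarce, I'll express Fu with a wing driver instead.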